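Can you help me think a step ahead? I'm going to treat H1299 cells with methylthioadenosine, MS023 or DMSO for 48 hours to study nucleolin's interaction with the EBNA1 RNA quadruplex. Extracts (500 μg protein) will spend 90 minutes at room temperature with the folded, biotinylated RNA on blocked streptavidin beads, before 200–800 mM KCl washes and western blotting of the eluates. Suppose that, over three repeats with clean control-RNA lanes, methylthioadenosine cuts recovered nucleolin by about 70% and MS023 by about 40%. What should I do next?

The first thing I'd weigh is whether the treated extracts simply contain less nucleolin. To explain your result, its share of total protein would have to fall by about 70% and 40%. Nucleolin is abundant and fairly long-lived, and H1299 cells double roughly daily. Even stopping its synthesis completely, while growth continued, would leave about a quarter after 48 hours by dilution alone. General growth inhibition is largely offset by using equal protein. A modest fall is possible, but such a large selective loss is unlikely, and an input blot will show it.

Saturation is another consideration. If nucleolin is roughly 0.1–0.5% of the extract, you are adding about 7–30 pmol, against perhaps tens to hundreds of picomoles of RNA in a typical pulldown. Limiting RNA would tend to hide a binding difference, so it would not readily create yours. Because you wash up to 800 mM KCl, though, you are measuring salt-resistant retention, and the percentages are not affinity changes.

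The timing also fits. Arginine methylation is removed slowly, so hypomethylated nucleolin builds up mainly through new synthesis. One to two doublings would replace roughly 50–75% of the pool, which is about the scale needed for your effects.

I'd take the result as good evidence that inhibiting methylation weakens nucleolin's association with this RNA, and next test whether nucleolin's own methylation is responsible. Immunoprecipitate it from the same extracts and probe for asymmetric and symmetric dimethylarginine, running total nucleolin inputs alongside. MS023 implicates type I PRMTs, whereas methylthioadenosine favours PRMT5 and acts more broadly at high doses, so its larger effect does not identify an enzyme. Follow with PRMT1 knockdown and a selective PRMT5 inhibitor, then compare RNA binding by equal amounts of purified methylated and unmethylated nucleolin.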